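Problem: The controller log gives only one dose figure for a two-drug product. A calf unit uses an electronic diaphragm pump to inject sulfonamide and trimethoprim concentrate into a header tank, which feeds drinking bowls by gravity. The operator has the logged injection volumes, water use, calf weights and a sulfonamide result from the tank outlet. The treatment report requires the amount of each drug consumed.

These records arise from counting pumped liquid and tracking one ingredient, so neither registers selective loss of the other. Trimethoprim may reach drinkers at a twentieth of target despite normal sulfonamide levels and fresh, evenly mixed concentrate. Splitting the logged dose by label proportions would conceal this.

To resolve it, sample several bowls throughout each stock cycle and assay both drugs. For each, add up concentration (mg/L) times water drunk (L/kg) across the day. Evidence across equipment types is sparse, so let those assays decide whether your installation preserves the ratio.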